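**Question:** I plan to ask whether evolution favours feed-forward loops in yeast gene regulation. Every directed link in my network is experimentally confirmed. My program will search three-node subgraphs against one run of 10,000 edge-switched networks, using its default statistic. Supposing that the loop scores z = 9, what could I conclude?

**Best answer:** False links are the usual objection, but yours are confirmed. Consider instead that all your replicates come from one run. Repeats cannot reveal an error that they share. Polymer particles made on one stirrer agree nicely in size, yet another model at the same setting can give quite different particles.

Your stirrer is the switching chain. Each network derives from the last, so the chain can linger among similar ones, understating the spread and inflating z. You might credit evolution with a sampling accident.

So far, you would have a candidate motif. Even 10,000 networks can give very different significance on a rerun. Run at least four differently seeded chains and compare their histograms and verdicts. If they disagree, add switches before and between samples, and report persistent disagreement as unresolved. Also check whether the default tests count or concentration, the loop's share of all connected triads. These can give opposite verdicts, so choose beforehand and compute both.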